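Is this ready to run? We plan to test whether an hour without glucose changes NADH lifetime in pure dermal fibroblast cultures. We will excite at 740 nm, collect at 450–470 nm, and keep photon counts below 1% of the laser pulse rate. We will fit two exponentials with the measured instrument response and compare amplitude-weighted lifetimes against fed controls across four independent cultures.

The usual worry is photon pile-up shortening the decays, but your low count rate takes care of that. I also considered that you are reading one molecule in unlabelled cells, where any abundant material glowing in the same band gets counted with it. Keratinocytes are the awkward example. Their keratin decays in about 1.5 ns and is mistaken for bound NADH despite good fits, especially with excitation at 780–810 nm.

That takes a keratin-rich cell, and dermal fibroblasts build their intermediate filaments from vimentin. With these cells at 740 nm, you are within the ordinary working conditions for NADH lifetime imaging. Go ahead as written, and compare the lifetime distributions with each culture as one replicate.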